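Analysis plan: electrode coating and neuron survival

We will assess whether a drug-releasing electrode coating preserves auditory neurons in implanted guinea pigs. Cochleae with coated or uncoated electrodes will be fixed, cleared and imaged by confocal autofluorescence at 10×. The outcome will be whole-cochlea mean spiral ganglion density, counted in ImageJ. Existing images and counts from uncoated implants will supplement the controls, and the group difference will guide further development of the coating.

Ordinarily, all counts labelled "ITCN" would be compared directly, but that name covers two downloads whose disagreement could mimic or conceal protection. In such images, the one offering no threshold setting averages about 1.6 times the manual neuron count. We will therefore use the UC Santa Barbara version at threshold 0.1, which approximates manual counting on average. Version and threshold will be established for the existing controls and reported for every group. Images counted with the other download will be reanalysed before the coating's effect is estimated.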